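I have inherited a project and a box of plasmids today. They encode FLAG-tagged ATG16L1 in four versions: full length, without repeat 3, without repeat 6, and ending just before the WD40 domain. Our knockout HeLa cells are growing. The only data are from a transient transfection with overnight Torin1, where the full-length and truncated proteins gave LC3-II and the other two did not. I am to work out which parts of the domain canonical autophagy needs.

My first thought is that repeats 3 and 6 are essential, but the truncation lacks both and still works. The seven repeats close into one propeller, and a broken one can disable the rest of the protein, even preventing FIP200 binding at a site that is still there. Misfolding or obstruction might explain that, though neither is proven.

I will start by writing down predictions. Both repeat deletions should resemble the knockout, and bafilomycin won't help, since it only protects LC3-II already made. The truncation may run several hours late, which an overnight treatment would conceal. If we later want to disable single-membrane lipidation alone, I will make K490A.

Next I need stable lines with matched expression, plus the empty knockout. Too much ATG16L1 can inhibit autophagy, so my full-length line must behave like parental HeLa.

I will then starve cells or add Torin1 and harvest at 0, 1, 3, 6 and 12 hours, with a further 24-hour Torin1 sample, blotting for LC3 and p62. At each time, flux is loading-normalized LC3-II with bafilomycin minus that without. The early harvests will expose a lag, and the late ones will tell slow from dead.

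Resting turnover needs its own assay. I will label with azidohomoalanine for 18 hours, chase for two to clear short-lived proteins, and read the remaining label 12 hours later. More label means less degradation. I must compare untreated lines directly, because setting each one's control to 100% would erase the defect.

Last, I will co-immunoprecipitate FIP200, WIPI2 and ATG5 before and after induction. Keeping ATG5 while losing either of the others would suggest faulty recruitment. If the small deletions remain worse than the truncation, I will suspect the remnant and assign neither repeat a function.

The evidence behind my predictions is thin, and other labs find the truncation nearly harmless. Our own time course will have to settle that for these cells.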